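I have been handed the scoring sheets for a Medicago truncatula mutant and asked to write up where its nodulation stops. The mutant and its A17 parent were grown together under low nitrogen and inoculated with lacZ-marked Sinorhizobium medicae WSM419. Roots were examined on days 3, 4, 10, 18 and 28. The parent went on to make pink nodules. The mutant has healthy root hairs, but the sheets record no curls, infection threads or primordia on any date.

The plain reading is a block before root hair curling. Is there any reason to distrust it?

An early defect can mislead when a partly functional allele meets a suboptimal partner, such as S. meliloti 1021 on A17. The mutant can then lag at the start while the parent looks fine, and a better strain may reveal that it gets much further. In that situation I would want a parallel inoculation before naming a stage.

These plants received WSM419, however, which is already a highly compatible partner for this background. A poor match is not what holds them back, and adding 1021 would do nothing to answer that concern. I can work from the sheets I have.

I will compare the genotypes at each date, treating the plant as the replicate, and identify the first step that differs. The parent confirms that the inoculum worked, and sampling through day 28 rules out a short lag. My summary will read: "With WSM419, the mutant was blocked before root hair curling and formed no primordia within four weeks."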